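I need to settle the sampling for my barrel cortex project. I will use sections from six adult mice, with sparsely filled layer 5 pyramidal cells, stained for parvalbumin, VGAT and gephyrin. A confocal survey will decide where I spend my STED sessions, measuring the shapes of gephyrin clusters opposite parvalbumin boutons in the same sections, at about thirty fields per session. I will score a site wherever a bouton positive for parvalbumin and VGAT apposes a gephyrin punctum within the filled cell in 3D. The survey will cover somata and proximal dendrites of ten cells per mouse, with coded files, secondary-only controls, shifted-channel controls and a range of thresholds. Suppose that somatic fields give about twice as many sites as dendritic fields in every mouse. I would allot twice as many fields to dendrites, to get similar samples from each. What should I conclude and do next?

A twofold difference in all six mice tells me how many usable sites a field is likely to yield. It need not mean denser innervation of the soma, since a somatic field probably contains more membrane, but yield per field is what I need for booking STED time.

The parvalbumin antibody can also label thalamic axons and some layer 5 pyramidal cells, but requiring VGAT and gephyrin should exclude those. An anti-mouse secondary could pick up endogenous immunoglobulin, which my secondary-only controls would reveal. The fill outlines the cell but could also bleed into neighbouring channels, especially from a bright soma. That would produce a diffuse glow, unlikely to pass as apposed puncta across a range of thresholds. Chance appositions in the crowded baskets around somata are covered by the shifted channels, and although STED will probably reject some confocal sites, the losses would have to be very uneven to upset my allocation.

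The survey light also bleaches the dyes I will need later, and dim gephyrin clusters could look fragmented. This is the most plausible risk, but I think it is small. Dyes suited to STED generally tolerate an ordinary confocal stack well, both compartments receive the same survey, and varying thresholds afterwards costs no further exposure. Cluster orientation will affect apparent shape, but it would do so however I divided the fields.

I am fairly confident that dendritic fields supply about half as many sites, and I will go ahead as planned, with about twenty dendritic and ten somatic fields per session across the six mice. If the ratio proves a little off, I will merely have slightly unequal samples.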